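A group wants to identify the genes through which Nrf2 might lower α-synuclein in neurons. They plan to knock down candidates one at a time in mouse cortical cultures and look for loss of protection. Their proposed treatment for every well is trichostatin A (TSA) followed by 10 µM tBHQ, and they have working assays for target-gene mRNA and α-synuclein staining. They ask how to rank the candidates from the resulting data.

An α-synuclein measurement after drug treatment reflects everything the drug does, including any stress it causes. As a working model, write

change in burden = −B(A) + H(S),

where B is the benefit from Nrf2 activation A, and H is the harm from stress S. With tBHQ, targets can rise while burden stays flat. Cancellation between these terms is a plausible but unproven explanation. Either way, the screen would have no net protection to lose.

Holding A equal between compounds makes B equal, so the compound with lower S is preferable. Estimate A from astrocyte Srxn1, because neurons repress Nrf2, and S from Jun in astrocyte-free neurons. Measure both after 8 hours with tBHQ (1, 10, 50 µM) and CDDO-TFEA (5, 50, 250 nM). At matched Srxn1, take an effective dose without Jun induction or death at 24–48 hours, probably 250 nM CDDO-TFEA.

Verify that 1 µM TSA for 8 hours, then this activator for 24 hours, lowers burden in wild-type but not Nrf2-knockout neurons. Only then rank knockdowns by the fraction of that reduction they abolish.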